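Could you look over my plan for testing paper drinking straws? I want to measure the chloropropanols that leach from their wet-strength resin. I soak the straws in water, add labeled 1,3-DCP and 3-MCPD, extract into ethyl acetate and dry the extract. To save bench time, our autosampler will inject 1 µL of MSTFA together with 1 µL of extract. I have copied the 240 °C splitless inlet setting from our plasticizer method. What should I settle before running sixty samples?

Lower the inlet to 100 °C, with 60 seconds splitless, and optimize from there. Your liner is now the reaction vessel. MSTFA boils at about 130 °C, so the plasticizer setting probably sweeps it away before silylation finishes. Going much colder hurts reaction, transfer and precision.

Laboratories have had mixed results with this, so test 60, 80, 100, 130, 180 and 240 °C, with about four injections each. For comparison, heat equal volumes of standard and MSTFA at 70 °C for an hour under an unpierced septum. Divide each co-injection area by this reference area, correcting to equal injected amounts. Pick the temperature that gives your limiting analyte the best yield and precision. Ratios to your labeled compounds will hide the differences.

A third to a half of the reference response is a reasonable expectation. If your inlet can be programmed, you may gain more by starting at 60 °C and climbing at 2 °C/s to 250 °C, with 120 seconds splitless.

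Calibrate using the final injection settings, spike straw leachate at your reporting limit, and follow high standards with blanks.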